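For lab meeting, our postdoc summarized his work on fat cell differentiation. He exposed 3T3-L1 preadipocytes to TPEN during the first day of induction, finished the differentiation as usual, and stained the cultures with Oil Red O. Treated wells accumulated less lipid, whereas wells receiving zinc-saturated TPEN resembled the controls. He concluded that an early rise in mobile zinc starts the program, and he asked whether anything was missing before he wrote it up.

Chelating and then rescuing with zinc is standard, but it cannot tell zinc from copper. Under incubator oxygen, TPEN can strip tightly buffered Cu(I) by trapping it as Cu(II). Saturating TPEN with zinc disables that reaction too, so lipid would return whichever metal the cells needed.

What is missing is a parallel comparison of vehicle, TPEN, PSP-2, and PSP-2 bearing equimolar Cu(I). PSP-2 selectively binds Cu(I) inside cells, which impermeant chelators cannot do. He should first pick doses that the cells survive for a full day, testing the loaded compound as well. If material permits, inductively coupled plasma mass spectrometry will show which metals actually dropped.

Should PSP-2 reduce staining while its loaded form does not, copper is implicated and his zinc claim is unsupported, though not disproved. Should TPEN alone work despite verified copper loss with PSP-2, he can pursue zinc through imaging or transporter manipulation, remembering that iron and manganese remain candidates. Activity from a loaded chelator would suggest an effect other than metal depletion.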